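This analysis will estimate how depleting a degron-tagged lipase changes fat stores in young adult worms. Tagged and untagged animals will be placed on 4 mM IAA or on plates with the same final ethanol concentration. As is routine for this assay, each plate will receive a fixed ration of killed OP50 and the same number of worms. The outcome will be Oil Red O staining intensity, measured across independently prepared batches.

The standard comparison of IAA with its solvent control can mislead when worms depend on a lawn grown on the treatment plate. At about 4 mM, live OP50 grows more poorly with ethanol-dissolved IAA than with the water-dissolved auxin salt K-NAA, so a change in fat could reflect diet. Such assays are best started on 1 mM K-NAA. Here, however, the bacteria are dead and rationed. The food supply does not depend on their growth, and the standard comparison is appropriate.

We will subtract image background and average the staining intensity within each plate. For every batch, we will calculate the IAA-minus-ethanol difference in tagged animals, then subtract the corresponding difference in untagged animals. This accounts for effects of IAA that are unrelated to the tag. We will report the mean adjusted difference and its 95% confidence interval, treating batches as the independent replicates.

No adjustment for lawn growth is required. The study will proceed on 4 mM IAA with its planned controls.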